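Light-driven polymerisation of peptide fibres is used to reinforce gels. Suppressing the peptides' charge makes them assemble more strongly, yet can reduce polymerisation, probably because the reactive tails need a particular alignment. A runny solution may outperform a firm gel.

Crosslinking acetoacetate polymers with a short diamine is meant to raise their softening temperature. Surplus diamine lowers it again, probably by forming rings that waste attachment points. Both processes have an optimum that can be overshot.

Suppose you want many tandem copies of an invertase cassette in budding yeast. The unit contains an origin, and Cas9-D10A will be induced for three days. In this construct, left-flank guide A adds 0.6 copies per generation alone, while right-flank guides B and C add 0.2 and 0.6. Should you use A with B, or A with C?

One option maximises every input, which is risky wherever heavy driving can divert material from the desired outcome. The cases match in pattern, though not in mechanism.

| Case | Drive | Wanted result |
|---|---|---|
| Peptide | Charge suppression | Polymerised fibres |
| Network | Diamine feed | Bridged chains |
| Yeast | Nicking at both flanks | Added repeats |

Simple addition favours A with C, but is likely to overrate it and cost you copies. Simultaneous breaks may impede repair, although this remains unproven.

Choose A with B. Two strong nicks can be subadditive or fail, whereas a strong and moderate pair can reach two to three times its summed solo rates. Few pairs have been examined, so verify yours. Grow triplicates of the pair, each single guide and a no-guide control. Divide the qPCR copy gain by generations elapsed, and check that the pair exceeds the singles combined.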